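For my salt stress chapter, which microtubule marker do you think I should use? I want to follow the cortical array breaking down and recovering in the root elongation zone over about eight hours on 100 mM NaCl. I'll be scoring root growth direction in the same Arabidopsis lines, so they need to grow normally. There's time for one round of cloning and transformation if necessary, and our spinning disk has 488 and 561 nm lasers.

I'd try mCherry-TUA5 with your 561 nm laser. Established lines generally grow normally, and labelled tubulin shows breakdown as signal moving from filaments into the cytoplasm. Request seed and check elongation zone contrast first, since tagged tubulins often incorporate poorly in roots.

- GFP-TUB6 is a brighter alternative, provided expression is modest, but needs the same check.
- If neither is clear, clone GFP-TUB4 with the T166A substitution (N-terminal GFP, 1.5 kb TUB4 promoter). Wild-type GFP-TUB4 stays cytosolic in roots, while T166A incorporates well, probably by escaping phosphorylation. Screen roots of about ten independent lines for the dimmest usable one. The mutation could alter dynamics, so confirm breakdown and recovery by immunostaining wild type.
- Avoid GFP-MAP4, GFP-MBD and 35S GFP-TUA6, which can cause twisting and confound your growth direction scores.

Before committing, compare root length and skewing with wild type on vertical plates with and without 100 mM NaCl. Start with stacks every 10 to 15 minutes, and include an eight-hour mock treatment to separate salt effects from photodamage.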